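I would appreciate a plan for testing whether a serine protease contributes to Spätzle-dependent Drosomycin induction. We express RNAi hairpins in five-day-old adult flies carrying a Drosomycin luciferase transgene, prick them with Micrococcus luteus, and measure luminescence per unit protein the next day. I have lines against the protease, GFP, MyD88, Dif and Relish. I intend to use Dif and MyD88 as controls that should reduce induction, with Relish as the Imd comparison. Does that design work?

Your signal arises when recognition of the bacterial cell wall triggers a protease cascade that cleaves Spätzle. Spätzle activates Toll in the fat body, which signals through MyD88 and mainly Dif to switch on Drosomycin.

Relish is a poor negative control in Spätzle-stimulated S2 cells, where the Drosomycin reporter can require both Relish and Dorsal without needing upstream Imd components. Findings on that are mixed, and anyone using those cells should test their own stock. You are working in adult flies, so that exception does not carry over and your conventional design is appropriate.

1. Cross every hairpin to the same driver, choosing one that covers the fat body and the tissue making the protease. Match age, sex, temperature and genetic background, and confirm knockdown by quantitative PCR.
2. Collect challenged and unchallenged flies of each genotype from independent crosses. Include sterile pricks to show the contribution of wounding.
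3. Let R be luminescence divided by protein. Calculate percent activity as 100 × R(knockdown) / R(challenged GFP), with unchallenged GFP flies marking the baseline.
4. Check the controls in your first run. MyD88 and Dif knockdown should clearly reduce induction, while Relish knockdown should leave most of it. Take the exact effect sizes from those flies.
5. Show that the Relish hairpin works by confirming that it reduces Diptericin induction after a challenge with laboratory E. coli.
6. Compare the protease knockdown with the controls, and repeat it with an independent hairpin.
7. Measure several endogenous targets, including Drosomycin, Attacin A and Diptericin, with and without the appropriate challenge, because one knockdown can affect targets differently.

If silencing the protease lowers Drosomycin induction as the Toll controls do, while sparing the Diptericin response to E. coli, read that in the usual way as evidence that it contributes to the Toll response.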